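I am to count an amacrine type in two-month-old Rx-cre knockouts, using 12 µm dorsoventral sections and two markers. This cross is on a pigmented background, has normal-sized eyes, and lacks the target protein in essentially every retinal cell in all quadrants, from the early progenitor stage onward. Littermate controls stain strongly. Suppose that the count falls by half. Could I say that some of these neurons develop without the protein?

I would be drawing a conclusion from what is left after a removal. That is risky when the removal is incomplete, since untouched cells survive normally and make something essential look optional. With Rx-cre, deletion can be thorough nasally and mosaic elsewhere, so survivors in a dorsoventral section may simply have kept the gene.

For that explanation to work, though, some regions must contain cells that still make the protein. In this cross it is absent cell by cell, around the whole retina, from before these neurons are born. With uniform deletion, any consistently matched plane is valid.

I'll cut dorsoventrally as planned, stay near the optic nerve head and match eccentricity in controls. If both markers show half remaining, I'll report that the protein is needed for normal numbers, but that some cells develop and persist without it.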